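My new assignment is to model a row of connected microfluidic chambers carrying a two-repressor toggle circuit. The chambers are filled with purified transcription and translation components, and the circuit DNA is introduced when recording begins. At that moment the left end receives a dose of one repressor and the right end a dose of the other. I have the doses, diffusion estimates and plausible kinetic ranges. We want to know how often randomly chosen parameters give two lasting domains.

Zeros would mislead me if some regulator were already being expressed before the clock started. Its artificial build-up could send the system into the wrong stable state, and I would need to solve its background steady state for every parameter set.

Here the DNA first meets purified machinery at time zero, so no circuit products exist beyond the added doses. The early race between repressors really happens, and equilibrating beforehand would erase it. I'll enter the doses, start all other circuit transcripts and proteins at zero, and count the successes as usual.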